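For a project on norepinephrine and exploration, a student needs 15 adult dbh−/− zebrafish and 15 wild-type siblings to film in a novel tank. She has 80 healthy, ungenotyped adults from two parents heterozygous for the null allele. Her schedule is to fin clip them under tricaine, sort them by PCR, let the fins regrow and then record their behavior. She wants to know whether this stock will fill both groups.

The usual calculation divides 80 by four and promises 20 mutants, but it assumes that they survive being genotyped.

Question 1. Why might she have too few to film?

Answer. Routine tricaine, at 0.16 mg/ml, often kills adult dbh homozygotes. Their siblings make up three quarters of the tank, so the session can seem to go well while she loses her experimental group.

Question 2. How should she collect the clips?

Answer. Every fish, including the first, should receive 0.08 mg/ml, which homozygotes survive. She dilutes 6 ml of buffered 4 mg/ml stock to 300 ml with system water. Allowing extra time, she clips each fish once it has rolled over and ignores a gentle pinch while breathing steadily, then returns it to clean water.

Question 3. Will 80 then be enough?

Answer. It probably will. She expects N/4 = 20 of each required genotype, with a standard deviation of √(3N/16), or about four. Because the lower dose reflects only one laboratory's practice, she should confirm next-day survival by genotype before booking the filming.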